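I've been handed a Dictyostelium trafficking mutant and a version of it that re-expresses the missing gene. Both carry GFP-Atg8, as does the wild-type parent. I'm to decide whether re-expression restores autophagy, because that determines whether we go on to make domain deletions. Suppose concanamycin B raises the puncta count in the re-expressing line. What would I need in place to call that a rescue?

Puncta build up under a lysosomal inhibitor because autophagosomes keep forming while their clearance slows. But my count will also register anything else the drug does to the reporter. In these amoebae, the two hours of 1 μM concanamycin B required for a clear flux block mildly changes GFP-Atg8 puncta even in an atg1 knockout, which has no autophagosomes. A drug response alone therefore doesn't prove rescue.

I need that knockout, with the same reporter, beside wild type in a pilot of several exposure times. I'll repeat it independently and compare inhibitor-minus-vehicle counts, looking for measurable wild-type accumulation with a negligible knockout change. I can start with 1.5 hours of concanamycin B or one hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration.

Is either sure to work? I can expect the cocktail to roughly double wild-type puncta with almost no knockout accumulation. The 1.5 hours is a workable compromise, but I can't assume it spares the knockout. I'll pilot the cocktail first, then judge rescue by comparing mutant, re-expressing line and parent at the exposure the pilot supports.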